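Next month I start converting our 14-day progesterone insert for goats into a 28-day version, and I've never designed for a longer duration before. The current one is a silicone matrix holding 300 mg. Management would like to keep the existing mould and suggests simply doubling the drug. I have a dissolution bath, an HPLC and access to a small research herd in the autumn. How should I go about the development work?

Doubling is a sensible prototype, but may be unnecessary. If the matrix controls delivery, 600 mg would release about as fast on day 28 as your current insert does on day 14, but about 40% faster early on. However, progesterone may saturate the scant vaginal fluid, so that extra drug only adds reserve. This needs checking in goats.

Start by assaying used 14-day inserts to see how much spare drug you have. Then mould 300, 450 and 600 mg versions, checking cure, stiffness and surface crystals. Run six of each for 35 days at 39°C in about 1% SDS, changed daily, confirming sink conditions. This can exaggerate depletion, so don't reject lower loadings yet.

In autumn, compare all three for 28 days in about six goats each, tracking retention, vaginitis, plasma progesterone and residual drug. Similar milligram losses across loadings suggest saturation. Choose the lowest loading that matches the current insert's day 14 level on day 28. Does will be cycling, so remove their own progesterone with prostaglandin.

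If levels fade, try a rate-controlling sheath. Recheck fertility and withdrawal periods, since prolonged treatment can reduce conception.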